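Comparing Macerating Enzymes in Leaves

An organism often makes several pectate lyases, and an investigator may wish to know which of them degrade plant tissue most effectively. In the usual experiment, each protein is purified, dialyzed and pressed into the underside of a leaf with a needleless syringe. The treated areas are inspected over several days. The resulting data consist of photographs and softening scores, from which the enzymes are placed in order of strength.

Determine the pH profile of every enzyme before selecting its dialysis buffer. Members of one family can have optima five pH units apart, and a potent macerator may appear nearly inert far from its own. Scores obtained in a single buffer therefore confound macerating ability with suitability to that buffer.

To obtain a profile, follow polygalacturonate cleavage at 235 nm, with calcium present, in overlapping acetate, MES, Tris and glycine buffers from pH 3.8 to 10. Dialyze each protein into phosphate-free buffer as near its optimum as stability allows, and confirm that it remains active. Infiltrate at one concentration between 0.3 and 0.5 mg/mL, keeping calcium constant. Because buffer alone can injure leaves, score each enzyme against an adjacent patch of its own final dialysate, and state the pH with the result.

A common buffer suffices when the profiles are similar, and an application with a fixed pH calls for an additional comparison under its conditions. Direct support for the procedure is limited, so gauge the effect by testing candidates in both individual and common buffers.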